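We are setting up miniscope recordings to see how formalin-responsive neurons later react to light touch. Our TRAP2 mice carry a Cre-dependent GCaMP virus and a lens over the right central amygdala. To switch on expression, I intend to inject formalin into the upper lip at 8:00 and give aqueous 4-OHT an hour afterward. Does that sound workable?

Dose at about 13:00 instead. Scruffing and lip puncture also induce CreER in this nucleus, so early dosing can put GCaMP into handling-responsive neurons that you cannot pick out under the miniscope. That brief response still contributes at two hours but has largely faded by five, whereas formalin keeps driving activity. You may lose cells involved only in acute pain.

Five hours is provisional. In reporter mice, compare formalin with saline at two and five hours, including a 4-OHT-only group. Choose the delay where saline nears baseline and formalin remains high.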